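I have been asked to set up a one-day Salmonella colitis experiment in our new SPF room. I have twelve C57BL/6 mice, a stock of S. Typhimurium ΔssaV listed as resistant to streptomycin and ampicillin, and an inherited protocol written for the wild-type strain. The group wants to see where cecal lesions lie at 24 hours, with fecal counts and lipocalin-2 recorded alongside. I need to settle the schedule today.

My first thought was to copy the protocol's streptomycin step, since ssaV only disables SPI-2 and early colitis is driven by SPI-1. But intact SPI-1 is no guarantee. Depending on the flora that streptomycin spares, I could get excellent counts and hardly any lesions to map. Even waiting several days might give only modest inflammation.

Ampicillin is the more dependable choice. It thins the microbiota about as much but leaves different survivors, and day-one lipocalin-2 can be around 100 times higher. The exact trigger is unknown.

I will streak the stock on ampicillin to confirm the listing. On day minus one, each mouse will get 20 mg ampicillin sodium salt in 50 µL sterile water by gavage. After 24 hours, I will take pellets for a baseline, which should be low, and infect orally with 5 × 10^7 CFU.

The evidence is narrow and our room is untested, so three mice go first. I want roughly 10^9 CFU/g, lipocalin-2 comfortably over 200 ng/g, and histological colitis. If only the counts pass, I will revisit the pretreatment before blaming the mutant.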